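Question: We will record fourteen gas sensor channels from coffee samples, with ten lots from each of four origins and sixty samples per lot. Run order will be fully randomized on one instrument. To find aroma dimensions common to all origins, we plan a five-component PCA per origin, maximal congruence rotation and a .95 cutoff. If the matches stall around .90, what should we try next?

Best answer: Sensor drift is everyone's first suspect, but randomizing the order keeps it from lining up with origin. Look instead at the sequence of estimating first and comparing afterwards. Models built one dataset at a time each chase a different set of random fluctuations, and no rotation is guaranteed to untangle the structure they share from the structure they don't. Their likeness is consequently understated.

A roast-related dimension could thus be exactly the same in all four coffees and still stall at .90, leading you to build four calibrations for it. Exactly shared components often miss .95 in moderately noisy data of roughly this shape, even with your rotation. For a sensor array, whose errors may be correlated, treat that as a suspicion to check.

The check is to make the origins share loadings and see whether the fit suffers. Standardize channels within lots, then fit one simultaneous component model to all lots, with origins as clusters. Step the number of origin-specific components from zero to five, holding the remainder identical, and plot explained variance. Truly common dimensions should cost almost nothing to constrain, so choose the point beyond which extra freedom gains little. If five components is only a scree estimate, repeat with the runner-up. Rotate common and specific loadings separately, and report the common set, noting that the model assumes its scores are uncorrelated with the specific ones.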